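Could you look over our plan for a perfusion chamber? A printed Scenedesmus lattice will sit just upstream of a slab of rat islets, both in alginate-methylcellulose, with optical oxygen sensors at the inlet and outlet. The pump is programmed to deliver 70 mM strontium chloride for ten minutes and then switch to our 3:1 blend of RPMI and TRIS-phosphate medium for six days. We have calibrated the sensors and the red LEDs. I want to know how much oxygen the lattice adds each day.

Add a third reservoir containing only TRIS-phosphate (TP) medium. Your program takes the algae directly from strontium into an RPMI-based blend, which can kill them over several days. The lattice would look fine at startup, and you might later blame poor oxygen output on the flow rate.

Make the TP with 0.75 g/L sodium nitrate instead of ammonium chloride, to spare the islets. When crosslinking ends, drain the chamber, immediately fill it with TP until both gels are covered, and stop the pump for five minutes. Then drain it and start the blend. Program a real pause, since a brief flush gives little protection. Islets reportedly tolerate this interval, but check yours with a viability stain.

The evidence covers one strain and may not extend to perfusion, so first run chambers with the pause, without it, and with algae in TP throughout. Compare greening and oxygen output across all six days. With the islets left out, the lattice's net output at steady state is the flow rate multiplied by the rise in oxygen concentration from inlet to outlet.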